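A marker earns its reputation for specificity among the cells that someone has checked, and may be shared elsewhere. Antibody against Ly6G is used to remove mouse neutrophils, but in allergic lungs many eosinophils, another white cell, carry Ly6G too. They can also vanish, probably through direct depletion, and their functions are then ascribed to neutrophils.

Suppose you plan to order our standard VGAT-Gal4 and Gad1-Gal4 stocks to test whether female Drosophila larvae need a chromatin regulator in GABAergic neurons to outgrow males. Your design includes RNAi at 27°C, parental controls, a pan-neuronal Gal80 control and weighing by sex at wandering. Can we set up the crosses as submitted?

Your drivers, like the antibody, act on every cell that expresses the marker. The counterparts of the eosinophils are the growth-regulating insulin-producing cells (IPCs), whose effects you could report as GABAergic. Pan-neuronal Gal80 won't expose this, because IPCs are neurons too.

In larvae, VGAT-Gal4 labels IPCs and Gad1-Gal4 does not. Both patterns are only partly GABA-positive, so the same loss of female mass could have two sources.

Please add GABA and Ilp2 staining, an Ilp2-Gal4 knockdown, and a VGAT-Gal4 knockdown carrying Ilp2-LexA and LexAop-Gal80, with matched controls. Keep these even if insulin readouts are normal. Sparing IPCs should restore whatever mass depends on them. Confirm protection by staining, because it can be incomplete in about a fifth of larvae and mimic a second site.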